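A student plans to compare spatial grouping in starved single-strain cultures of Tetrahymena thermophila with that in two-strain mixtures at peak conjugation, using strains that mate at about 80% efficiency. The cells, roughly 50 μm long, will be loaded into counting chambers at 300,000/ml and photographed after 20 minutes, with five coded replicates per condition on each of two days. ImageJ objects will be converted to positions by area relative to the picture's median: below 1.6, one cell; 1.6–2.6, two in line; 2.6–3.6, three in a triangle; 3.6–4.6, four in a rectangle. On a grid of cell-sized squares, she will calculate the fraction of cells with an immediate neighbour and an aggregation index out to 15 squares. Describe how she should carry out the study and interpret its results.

Splitting objects by area works if the median object is a single cell. That should hold in the starved single-strain cultures, which do not mate. At 80% conjugation, however, every 100 cells form about 40 pairs and 20 singles. Two thirds of the objects are pairs, so the median object is itself a pair.

A typical pair then falls below the 1.6 threshold and is recorded as one cell, while a clump of four becomes two. Roughly 60 positions remain per 100 cells, and the contacts between partners disappear. At least 80% of cells truly have an immediate neighbour, but the measured fraction will be far lower, possibly below the control value. The aggregation index also loses its strongest short-range signal. Coding and replication cannot remove a bias confined to one condition.

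As planned, the comparison would understate grouping in the mixtures. She should calibrate area against visually confirmed single cells in each condition, check the splitting against hand-marked pictures, and then calculate both measures. She should expect more immediate neighbours from pairing alone, and infer wider aggregation only if pairs, treated as units, also cluster.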